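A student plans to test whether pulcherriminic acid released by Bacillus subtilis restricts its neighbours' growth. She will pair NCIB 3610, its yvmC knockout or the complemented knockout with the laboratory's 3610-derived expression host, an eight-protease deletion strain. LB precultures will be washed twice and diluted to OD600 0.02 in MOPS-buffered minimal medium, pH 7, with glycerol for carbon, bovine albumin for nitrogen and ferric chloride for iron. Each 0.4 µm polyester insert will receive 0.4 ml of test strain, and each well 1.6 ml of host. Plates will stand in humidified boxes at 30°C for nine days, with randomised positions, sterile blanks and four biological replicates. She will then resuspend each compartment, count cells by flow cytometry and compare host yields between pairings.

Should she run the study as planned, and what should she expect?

What will the host actually eat? After two washes and dilution to OD600 0.02, carryover and internal reserves might support roughly one doubling. Further growth needs nitrogen from albumin, a protein of about 66 kilodaltons that must be cut up outside the cell. The host lacks the eight proteases chiefly responsible for that work, so it will depend largely on enzymes and peptides arriving from the insert.

I doubt the membrane is an obstacle. Its pores are far wider than proteases or pulcherriminic acid, and small molecules diffuse a few millimetres in hours, against nine days of incubation. Precipitation of pulcherrimin within the insert would still drain the shared iron pool. Humidified boxes should also keep evaporation tolerable.

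The relative nutrient demands concern me more. Cells need very roughly a thousand nitrogen atoms per iron atom, and here the nitrogen must be released from a fairly resistant protein by just one fifth of the starting population. Both strains may stall, although results for such mixtures differ between laboratories. If they grow, host yield will probably track how much albumin the test strain digests and how much of the product it consumes itself. Deleting yvmC can change the producer's own iron supply, growth and biofilm development, and therefore that surplus. Complementation would reverse these effects too, so even a clean rescue could not distinguish inhibition from altered feeding. Conversely, a nitrogen-starved host needs so little iron that real sequestration could go unnoticed.

I would not run it as written, because I am fairly confident it risks low or misleading host yields governed by nitrogen supply. My one change is to replace albumin with ample, directly usable nitrogen, such as roughly 30 millimolar glutamate. She could then expect lower host yields beside the wild type and complemented strain than beside the knockout, if secretion removes enough of the supplied iron to limit growth.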